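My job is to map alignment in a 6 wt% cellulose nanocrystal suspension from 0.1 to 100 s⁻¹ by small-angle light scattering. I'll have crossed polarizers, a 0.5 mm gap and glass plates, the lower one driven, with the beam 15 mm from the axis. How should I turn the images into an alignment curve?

Tracing the light from laser to screen, I count several things besides the suspension, and one won't stay still. A detector adds up contributions from everything along the way, so with moving hardware I can't assume a constant background.

Here each image looks through a different patch of lower plate. The fixture or optics can throw narrow streaks perpendicular to flow, even between crossed polarizers. That is just where flow-aligned domains would scatter, so my curve would sit too high, and faint lobes could be buried.

Before loading, then, I'll record blanks at several lower-plate angles, and upper-plate angles if possible, with the run's beam position, polarizers, exposure and gain. One clean frame would vouch for only one patch. If I see streaks, I'll clean and look again. Whatever persists gets a mask, sized from the blanks and identical at every shear rate. Only then will I calculate intensity against azimuth in a fixed q band, counting masked pixels as missing.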